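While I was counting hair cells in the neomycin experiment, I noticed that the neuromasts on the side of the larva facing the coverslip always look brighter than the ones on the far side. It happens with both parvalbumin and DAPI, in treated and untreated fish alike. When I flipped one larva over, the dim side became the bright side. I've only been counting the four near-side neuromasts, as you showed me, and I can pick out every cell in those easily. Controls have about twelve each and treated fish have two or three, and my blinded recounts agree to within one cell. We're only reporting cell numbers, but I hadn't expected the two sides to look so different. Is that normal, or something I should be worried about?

That's normal, and your counts are fine. Light travelling to and from the far side passes through the whole larva, where muscle, pigment and other tissue scatter and absorb it. That dims both DAPI and parvalbumin regardless of treatment. Flipping the larva was exactly the right test, as it showed that brightness depends on which side faces the objective.

It would matter if you were comparing intensities across depths or missing dim cells. But you can resolve every cell in the neuromasts you score, and your recounts agree to within one cell against a treatment difference of nine or ten.

Carry on with the same four near-side neuromasts, and mention that choice in the methods. When you analyse the data, average the four into one value per larva, so that your n is the number of fish.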